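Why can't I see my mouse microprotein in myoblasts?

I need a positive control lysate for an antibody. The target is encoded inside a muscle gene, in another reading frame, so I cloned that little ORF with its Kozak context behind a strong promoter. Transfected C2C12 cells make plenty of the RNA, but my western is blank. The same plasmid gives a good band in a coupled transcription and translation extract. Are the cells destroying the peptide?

They may hardly be making it. Ribosomes can scan past an internal ORF stripped of its native upstream sequence, whose help can outweigh its competing AUGs. Reclone from the transcript's 5′ end, with and without the upstream AUGs mutated, and compare protein and mRNA against your current plasmid in myoblasts. The AUG-free version is your best bet for yield. Your extract cannot settle this, because the leader's benefit with DNA can shrink with transfected mRNA and reverse in extracts. Evidence for this is narrow, so let your own comparison decide.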